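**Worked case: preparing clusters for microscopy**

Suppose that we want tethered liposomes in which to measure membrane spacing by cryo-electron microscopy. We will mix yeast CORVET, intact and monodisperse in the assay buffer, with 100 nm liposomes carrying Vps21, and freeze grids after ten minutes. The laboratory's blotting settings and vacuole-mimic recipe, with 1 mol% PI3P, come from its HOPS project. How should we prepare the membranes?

Protein aggregation is the obvious fear, but this complex is monodisperse in the relevant buffer.

The real difficulty is that the only dose on hand was established for something else. Targets differ in how much input they need, and one that falls short may show almost nothing. In sparse neuronal labelling, a driver-vector dilution that lights up hippocampal cells can leave infected Purkinje cells dark, probably because they need more copies to switch on.

Here the dose is PI3P, and HOPS is the undemanding target. Copying its recipe would yield mostly separate liposomes, and we might blame freezing for destroying contacts that never formed.

Efficient CORVET tethering takes about 10 mol% PI3P, ten times the house amount. Make room by reducing PC, and retain everything else, since plain dilinoleoyl PC/PE fails even at that level. In mol%, combine dilinoleoyl PC (37.6), PE (18), PS (4.4) and PA (2) with soy PI (18), long-chain PI3P (10), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). Confirm Rab-dependent pelleting of an aliquot before freezing grids.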